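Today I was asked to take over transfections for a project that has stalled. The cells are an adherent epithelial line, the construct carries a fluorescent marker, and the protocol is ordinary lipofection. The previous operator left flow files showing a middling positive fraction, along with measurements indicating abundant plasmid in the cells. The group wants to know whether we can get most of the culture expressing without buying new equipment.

My first impulse is to increase the plasmid, but the cells already contain plenty. If this line detects DNA through sensors such as cGAS or IFI16, the load itself could be prompting it to shut expression down. In that case we could be well past the best dose, and I should search downward by at least a factor of ten.

The layout will be 24-well plates at 50,000 cells per well, with three wells per dose for each time point. Doses will be 0.05, 0.1, 0.25, 0.5 and 1 µg, each mixed with 2.75 µL of Lipofectamine LTX. Another set gets only the lipid.

I have two habits to resist. One is shrinking the reagent along with the DNA, when 27.5 µL per µg is a workable ratio here. The other is equalizing total DNA with empty vector. I have no direct evidence that it hurts, but it would put back the material I am trying to remove.

After one day and again after two, I'll count viable cells and read both percent positive and brightness. Those may favor different doses. Our goal is the fraction, so I'll settle on the smallest amount at which it levels off, provided signal and survival are adequate.

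I also want IFNL1 RT-qPCR from matching wells. Cytokine induction will show whether these cells actually react, which a list of expressed sensors cannot. I'll skip downstream antiviral genes because they track dose poorly.

I shouldn't promise anything yet. This behavior is known from PC-3 with one reagent and one reporter, and improved complex formation could explain it as well as reduced sensing. My own curve will decide. Should it fall short, serum during transfection is a cheap next test, and after that I'll borrow an electroporator.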